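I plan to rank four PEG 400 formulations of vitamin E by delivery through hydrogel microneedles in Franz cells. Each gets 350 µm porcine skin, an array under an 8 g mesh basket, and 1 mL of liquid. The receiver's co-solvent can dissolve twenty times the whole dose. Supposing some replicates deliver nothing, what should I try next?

Poor receiver solubility is the usual suspect, but your twentyfold margin disposes of it.

I would look at the contact that is made dry and then expected to survive submersion. A grip that suffices during assembly can fail once the surroundings change. Cultured intestinal glands, for example, can come off their dish in magnesium-free washes, probably because their adhesion proteins need that ion, and their hormone signal falls.

Your needles swell on water from the skin, and hardly at all in PEG 400. Any that come out deliver nothing, so a good formulation could finish last.

A loose basket doesn't reliably keep them in. Surround the array with a 0.5 mm steel spacer to allow swelling, press for 30 seconds, and cover both with a rigid open grid. Clamp the stack between donor and receiver, and only then add the liquid. Before ranking, confirm that every cell's needles ended up swollen and embedded.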